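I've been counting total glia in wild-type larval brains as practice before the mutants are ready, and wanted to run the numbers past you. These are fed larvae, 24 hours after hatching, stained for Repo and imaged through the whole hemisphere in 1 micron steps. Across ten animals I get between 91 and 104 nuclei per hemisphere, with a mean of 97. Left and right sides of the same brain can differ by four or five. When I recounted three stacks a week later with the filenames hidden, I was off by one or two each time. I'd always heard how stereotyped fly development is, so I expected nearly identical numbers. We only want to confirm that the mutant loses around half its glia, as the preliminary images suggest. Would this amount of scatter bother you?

No, that scatter wouldn't bother me at all. A range of 91 to 104 in ten animals suggests a standard deviation of about four, or roughly 4% of the mean, which is tight for a cell count. A mutant with half its glia would have around 48 per hemisphere, some 40 below your lowest wild type.

Fly development is stereotyped, but the nearly identical numbers you've heard about mostly apply to particular identified cells and lineages. A whole population varies a little with cell division, cell death and exact age, and with where you draw the edge of the hemisphere. Differences of four or five between sides fit with that, and your blind recounts show that counting error is only 1 to 2%.

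I'd keep the method as it is and run the comparison like this:

1. Use about ten animals per genotype, drawn from two or three independent collections. Fewer would detect a halving, but this shows that it repeats.
2. Stage, stain and image controls alongside the mutants, ideally in a matched background. Time both from hatching and check that the mutants feed and grow, since a developmental delay could also lower the count.
3. Write down your rules for the hemisphere boundary and for faint or touching nuclei, and keep hiding the filenames. Saving your markers in Fiji's Cell Counter makes any count easy to revisit.
4. Treat each animal as one data point, either averaging its two sides or consistently counting one. Plot every animal and report the difference with a confidence interval. Welch's t-test is enough if you want a p-value.

When the mutants arrive, look at how bright their remaining nuclei are at the control settings. If Repo is much dimmer, a second glial marker will help distinguish missing cells from cells that have lost Repo expression. Otherwise, you've practiced enough and are ready for the real samples.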